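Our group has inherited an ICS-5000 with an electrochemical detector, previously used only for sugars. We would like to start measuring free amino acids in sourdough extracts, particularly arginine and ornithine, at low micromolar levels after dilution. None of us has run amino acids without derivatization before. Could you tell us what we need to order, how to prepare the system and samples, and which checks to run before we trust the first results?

Your system should suit Thermo's AAA-Direct method, provided it has a gradient pump that can blend three eluents. Order a 2 × 250 mm AminoPac PA10 and guard, AAA-certified disposable gold electrodes with gaskets, a fresh pH/Ag/AgCl reference, 50% sodium hydroxide and electrochemical-grade sodium acetate. You also need an amino acid mix, separate ornithine and citrulline standards, and norleucine as internal standard. Buy polypropylene vials for samples, standards and blanks, because unwashed glass can add a peak at arginine's position that grows during storage and inflates low micromolar results.

Clean the system following the AAA-Direct manual with the column and cell disconnected, and bypass any eluent generator. Keep water, 250 mM hydroxide and 1 M acetate under inert gas. Start with the manual's gradient at 0.25 mL/min, 30 °C and 25 µL injections. Load the amino acid waveform and its specified reference mode, since your sugar settings are unsuitable.

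Extract 1 g of dough in 10 mL of cold 0.1 M HCl to halt arginine conversion, then centrifuge, filter and freeze. Try 20-fold and 100-fold dilutions against weighted standards from 0.5 to 20 µM.

Before trusting results, look for clean extraction blanks, repeatability within 5%, spike recoveries of 80 to 120% and agreement between dilutions. Inject water from your vials too, both fresh and after your longest holding time. Check that ornithine separates from lysine, and inject glucose, fructose and maltose to locate interferences. Cation-exchange cleanup removes troublesome sugars. Arginine elutes almost at the void, so confirm a few extracts by LC-MS or derivatization HPLC.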